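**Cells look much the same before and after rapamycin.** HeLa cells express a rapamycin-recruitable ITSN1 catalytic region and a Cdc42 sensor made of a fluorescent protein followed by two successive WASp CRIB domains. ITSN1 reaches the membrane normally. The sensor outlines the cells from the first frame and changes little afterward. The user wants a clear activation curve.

Suspect the sensor's layout. Directly repeated WASp CRIB domains localize to the resting membrane even with a weak promoter, so the outline need not mean active Cdc42. Move the fluorescent protein between the domains, or fuse one domain to dimericTomato. Either change partly restores the baseline and outperforms a single-domain sensor. Because the evidence for this fault is qualitative and from one construct, compare your unstimulated cells with cells expressing free fluorescent protein. Reject strongly outlined designs, then repeat the rapamycin addition at low sensor expression.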